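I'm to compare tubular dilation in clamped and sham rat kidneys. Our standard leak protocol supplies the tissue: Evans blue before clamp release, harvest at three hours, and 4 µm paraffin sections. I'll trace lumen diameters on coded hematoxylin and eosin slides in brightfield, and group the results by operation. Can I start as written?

Here is a tracer carried into thin, processed tissue, where colour can be lost and a negative can mislead. Leaked Evans blue may well be invisible on my slides, perhaps from extraction or lack of depth. Anyone counting blue tubules would underestimate leak and would need albumin immunostaining to map it.

That error only enters, however, if colour decides a measurement or a grouping. My diameters come from tissue outlines, and my groups come from the surgical record. A lumen has the same width whether or not I can see dye inside it. I'll go ahead with the usual stain, trace the lumens, and compare clamped with sham as written.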